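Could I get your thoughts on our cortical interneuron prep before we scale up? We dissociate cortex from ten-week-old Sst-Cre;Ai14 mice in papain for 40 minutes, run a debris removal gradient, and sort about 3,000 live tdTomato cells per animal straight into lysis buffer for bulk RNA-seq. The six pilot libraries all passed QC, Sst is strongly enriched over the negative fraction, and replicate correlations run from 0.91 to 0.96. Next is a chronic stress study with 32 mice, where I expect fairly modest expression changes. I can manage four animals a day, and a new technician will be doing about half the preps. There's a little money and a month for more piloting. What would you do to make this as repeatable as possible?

Your prep is sound. I'd spend the month on dissociation artefacts and operator differences, since either could hide a modest stress effect despite those correlations.

1. Pilot inhibitors. Warm digestion induces Fos, Egr1 and other genes that also respond to stress. Try actinomycin D (5 µg/ml), triptolide (10 µM) and anisomycin (27 µg/ml) through dissection and digestion, comparing hemispheres from three mice. Adopt them if Fos falls and yield holds.

2. Train the technician, then split four brains between you. Compare yield, viability, Sst enrichment and Fos by qPCR.

3. Run eight balanced days, each with two stressed and two control mice in random order and one blinded operator. Balance sex and use several cages per group.

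4. Fix the time of day, interval since the last stressor, dissection boundaries, trituration and time to lysis. Reserve one papain lot.

5. Sort equal cell numbers with the same 100 µm nozzle and purity settings. Freeze lysates at −80°C, then prepare and sequence all 32 libraries together.

Include day in the analysis, which also accounts for operator, and check power using your pilot variance. If the preps remain variable, consider nuclei from frozen cortex, although you lose cytoplasmic RNA and may need a nuclear reporter.

Record body and adrenal weights too, so you have independent evidence that the stress worked.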